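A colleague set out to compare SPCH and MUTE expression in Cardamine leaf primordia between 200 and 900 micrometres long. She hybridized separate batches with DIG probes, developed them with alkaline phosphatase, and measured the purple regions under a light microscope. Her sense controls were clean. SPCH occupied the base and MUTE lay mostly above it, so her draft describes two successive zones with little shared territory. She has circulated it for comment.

The upper SPCH boundary rests entirely on where the purple stops. Colorimetric detection can overlook isolated expressing cells beyond the basal zone, precisely where they would overlap with MUTE. Clean sense controls cannot reveal that loss. It is not established for every species, but it needs excluding before the zones are called separate.

She should repeat both hybridizations with tyramide amplification, and can keep separate DIG batches for this regional question. After peroxide quenching and blocking, she should apply mouse anti-DIG, peroxidase-linked anti-mouse and Alexa Fluor 488 tyramide, washing between reagents and retaining sense controls. Two days in 1% Calcofluor White in ClearSee will prepare the leaves for confocal imaging from base to apex.

The revised figure should show every epidermal cell with clustered signal, plotting its distance from the base as a fraction of leaf length against leaf length. Distal SPCH cells within the MUTE range would change her conclusion. Any claim that one cell contains both transcripts would additionally require DIG and FITC probes hybridized together.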